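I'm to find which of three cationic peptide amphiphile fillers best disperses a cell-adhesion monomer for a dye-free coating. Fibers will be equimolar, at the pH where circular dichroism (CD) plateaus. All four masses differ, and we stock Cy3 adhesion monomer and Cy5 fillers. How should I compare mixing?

Leftover micelles are the usual worry, but working at the plateau covers that.

Using our stocks, though, would make decorated molecules speak for plain ones, and appendages can alter a molecule's contacts. A fluorescent protein fused to a light-driven pump can silence it, possibly by obstruction. Our dyes probably disturb each monomer differently, in no predictable direction, so I could choose the wrong filler.

Swapping Cy3 and Cy5 can change both the mean and distribution of cross-correlation, even at 5 mol% far from the β-sheet segment. I'll therefore image both assignments, but rank unlabeled mixtures. Their CD should depart from the weighted average of the pure signals if they mix. After 100-fold dilution into D2O, mass spectrometry should show well-mixed monomers converging in exchange rate. I'll choose where those two tests agree.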